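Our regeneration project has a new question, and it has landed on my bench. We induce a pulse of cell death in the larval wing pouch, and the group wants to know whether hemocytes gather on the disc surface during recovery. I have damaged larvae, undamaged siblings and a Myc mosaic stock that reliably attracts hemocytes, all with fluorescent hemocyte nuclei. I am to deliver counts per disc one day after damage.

I first need to decide which cells deserve counting. Even healthy discs pick up loose hemocytes in wildly varying numbers, so mounting them straight from fixative could conceal a response. In cell competition, recruited cells appear to hold on more tightly, and moderate washing exposes the difference. Controls shedding more cells is what makes that assay work.

The evidence comes mostly from Myc competition, however, and results differ between labs. I must test whether it carries over to damage.

1. I will count with the reporter, since antibody staining would add many washes.
2. I will fix all three groups for 30 minutes in 4% paraformaldehyde at room temperature.
3. I will wash in PBS with 0.1% Tween-20 on a gentle rotator, 10 minutes at a time, mounting some discs from every group after zero, one, two, three, four and five washes.
4. I will plot each disc's count against wash number and choose a point where undamaged discs are uniformly sparse while Myc discs retain cells. I expect three or four washes. This choice matters most, because harsh washing can empty every group.
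5. I will apply that exact protocol to independent larvae. If I add antibodies later, I will tally every wash and agitated incubation and check the whole procedure against the reporter.
6. I will compare any negative result with the curve. High, scattered controls suggest too little washing, whereas bare discs that include the Myc group suggest too much.
7. I will measure nuclear area as a proxy for flattening, including on unwashed discs, for a check that does not rely on detachment.

I will report wash-resistant hemocytes per disc and specify the number, length and agitation of the washes. Tighter adhesion remains an inference, and these counts cannot speak for embedded cells or total contacts in a living larva.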